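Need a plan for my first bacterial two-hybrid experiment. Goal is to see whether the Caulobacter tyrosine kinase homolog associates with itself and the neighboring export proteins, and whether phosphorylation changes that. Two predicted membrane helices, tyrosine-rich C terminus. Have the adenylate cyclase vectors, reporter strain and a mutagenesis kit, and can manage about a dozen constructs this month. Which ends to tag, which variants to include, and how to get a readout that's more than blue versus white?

Tag the kinase's N terminus using pKT25 and pUT18C. Both ends should be cytoplasmic, and this leaves the tail free.

Make wild type, Walker A Lys-to-Met and tail Tyr-to-Phe in both vectors, then spend six constructs on export partners, tagging predicted cytoplasmic ends. Skip outer membrane proteins, which this assay can't report on. Use the lysine mutant as your unphosphorylated reference. Tail tyrosine hydroxyls can contact the neighboring subunit, so Phe may weaken assembly just as phosphorylation does. If the two mutants disagree, suspect that lost contact.

Grow four cotransformants per pair overnight at 30 °C with 0.5 mM IPTG and measure beta-galactosidase with ONPG in Miller units. Include the zipper positive control, empty vectors and an unrelated membrane protein.

Blot for expression and phosphotyrosine before interpreting differences, because some homologs are inactive. If wild type gives no interaction, try C-terminal fusions.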